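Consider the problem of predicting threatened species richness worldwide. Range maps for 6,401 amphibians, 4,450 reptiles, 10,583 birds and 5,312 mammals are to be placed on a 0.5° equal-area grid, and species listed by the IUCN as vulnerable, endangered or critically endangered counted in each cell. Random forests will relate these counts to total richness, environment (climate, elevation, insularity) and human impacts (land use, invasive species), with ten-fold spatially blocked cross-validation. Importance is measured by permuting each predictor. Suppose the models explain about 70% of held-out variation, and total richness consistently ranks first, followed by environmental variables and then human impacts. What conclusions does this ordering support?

Let's write the count in each cell as total richness multiplied by the fraction threatened. Richness varies enormously between deserts and rainforests, so we would expect it to predict the count well even if every species faced the same risk. Permutation then tells us how much the fitted model relies on each predictor, and spatial blocking makes the 70% harder to dismiss as memorising neighbouring cells.

We might worry about data deficient species, which cluster in the tropics and include some that are really threatened. Leaving them out lowers counts there, especially for amphibians and reptiles. To overturn our ordering, though, the missing species would have to be numerous and follow human impacts much more closely than richness or environment. They are a minority overall, very few are birds, and many live in rich tropical and mountainous cells. Adding them would probably strengthen existing hotspots and leave the broad ranking intact.

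We should also ask how far importance reflects cause. Climate, richness and land use share information, so the forest can use one in place of another. Present land use also misses hunting and past losses, and species already gone from a cell may no longer count there. These effects could be large enough to spoil a ranking of causes, but they leave our question about prediction answerable. Islands and mountains, for example, may predict well because they hold narrowly distributed species that are vulnerable when people disturb them.

So we can conclude that threatened richness is well predicted at this scale, chiefly by how many species are present, with the model drawing next on environment and least on the measured human variables. Richness coming first is largely expected from the arithmetic. The ordering describes where threatened species accumulate, and does not show that humans contribute less to extinction risk or that reducing their impacts would achieve little. To ask where species are disproportionately threatened, we would model the fraction threatened.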